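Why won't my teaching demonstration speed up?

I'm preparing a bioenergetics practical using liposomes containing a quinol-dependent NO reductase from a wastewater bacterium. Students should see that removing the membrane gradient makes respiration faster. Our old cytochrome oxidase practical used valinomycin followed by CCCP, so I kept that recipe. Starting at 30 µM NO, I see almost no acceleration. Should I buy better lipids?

Best answer: Check the recipe before replacing the lipids. Valinomycin can slow a quinol-dependent NO reductase directly, enough to turn a doubling into less than a 1.5-fold rise or to hide a smaller response entirely. It is still there when the CCCP goes in.

That isn't established for every homologue, but yours is easy to test. Put the enzyme in detergent, so that gradients play no part, and measure it with solvent, valinomycin, CCCP and both. Keep the class's donor and doses. Divide each rate by the solvent rate, and pick a protonophore scoring about 1. Use that by itself on fresh vesicles; 10 µM CCCP is a sensible starting point.

Also change where students measure. At 30 µM, NO itself may be holding back the uncoupled enzyme. Have them record treated and untreated samples until the NO runs out, draw tangents at the same concentration around 5–10 µM, and divide treated by untreated.

If you get a reproducible doubling, confirm it with another donor and a non-electrogenic control enzyme before presenting it as charge transfer.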